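Could your assay be too easy to fail? A Borrelia mutant that colonises ordinary mice poorly can equal its parent in immunodeficient mice, probably because bacterial numbers near a ceiling. A smaller inoculum exposes its weakness in those animals too.

Likewise, yeast with a faulty transport component can still deliver proteins to peroxisomes, because the carrier that ferries them is in large surplus. The fault appears when carrier is made scarce. In each case, generous conditions cover for a defect.

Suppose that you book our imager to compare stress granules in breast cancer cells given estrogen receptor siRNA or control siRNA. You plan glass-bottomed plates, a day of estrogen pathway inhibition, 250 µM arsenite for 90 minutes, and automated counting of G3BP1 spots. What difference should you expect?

A strong push and a long wait give impaired cells every chance to finish level. Your arsenite resembles the large inoculum, so we suspect that you would see little difference and overlook the receptor, although its knockdown delays assembly under pathway inhibition.

The best guide is the androgen receptor in prostate cells. Enzalutamide sensitizes them to about 20 µM arsenite, which induces nothing alone. Knockdown then shows at 30–60 minutes, fades by 75, and is invisible above 100 µM. For your line, try 0, 10, 20, 50 and 100 µM in control cells, with and without inhibitor. Take the lowest dose giving granules only with inhibitor, and compare siRNAs at 30, 60 and 75 minutes.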